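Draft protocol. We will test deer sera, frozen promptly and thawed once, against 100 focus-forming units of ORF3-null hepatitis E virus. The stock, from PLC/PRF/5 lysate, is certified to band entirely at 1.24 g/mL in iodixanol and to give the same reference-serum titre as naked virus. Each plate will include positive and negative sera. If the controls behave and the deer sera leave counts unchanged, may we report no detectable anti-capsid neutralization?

Comments. Antibody decay comes to mind first, but prompt freezing and one thaw make it unlikely.

A negative also depends on the reagent having met its target, since an intervening layer can imitate inactivity. Thick tissue sections resist a DNA-cutting enzyme, possibly because it diffuses in poorly. Similarly, ORF3-null virus in PLC/PRF/5 supernatant keeps an envelope, and makes positive sera look negative unless given 1% sodium deoxycholate for 2 hours at 37°C and ultrafiltered.

That error requires a membrane. Your stock already has both the density and the antibody sensitivity of naked particles, so there is nothing to strip.

1. Use the stock as supplied.
2. Incubate it with fourfold serum dilutions, and count foci as planned.
3. Report sera that never reach 50% neutralization as negative at the lowest dilution tested.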